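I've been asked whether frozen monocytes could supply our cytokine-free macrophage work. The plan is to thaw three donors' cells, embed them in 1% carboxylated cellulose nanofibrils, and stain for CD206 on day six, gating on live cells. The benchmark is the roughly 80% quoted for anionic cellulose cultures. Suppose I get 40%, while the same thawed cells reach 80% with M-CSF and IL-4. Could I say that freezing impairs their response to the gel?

Dead cells dragging down the percentage would be the first worry, but the live gate excludes them.

What bothers me is that I'd be borrowing a benchmark from another material because the two belong to the same broad class. A shared property doesn't guarantee a shared cellular response, so a difference between materials can get charged to whatever I meant to test.

Here the class is "anionic". The 80% belongs to phosphorylated fibrils, whereas carboxylated ones give about 40% at similar stiffness and substitution. Nobody knows why, and I couldn't have worked it out from charge. My thawed cells might be behaving perfectly normally, and I'd be rejecting the freezer stock for nothing.

So that result wouldn't show impairment. The identity of the charged group matters, and I need phosphate. I'll order 0.5% phosphorylated gel at about 0.84 mmol/g and keep it nearly undiluted, with one volume of 10× PBS to 19 of gel, then one volume of concentrated cells to 20 of the mixture. I'll run fresh and frozen cells from each donor in it. Only a shortfall in that pairing would implicate freezing.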